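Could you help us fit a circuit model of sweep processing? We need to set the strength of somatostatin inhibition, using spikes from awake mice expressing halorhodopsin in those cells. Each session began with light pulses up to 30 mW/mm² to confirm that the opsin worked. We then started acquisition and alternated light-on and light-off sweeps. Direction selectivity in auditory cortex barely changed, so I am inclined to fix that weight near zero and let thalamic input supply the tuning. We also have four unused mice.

A fit made now could credit the thalamus with tuning that normally depends partly on cortex. Heavy interneuron suppression can abolish sound responses and cause irreversible bursting, so your opening pulses may have altered both sets of trials. With no earlier recording, that weight remains undetermined.

Those pulses were not necessarily harmful. Irradiance does not measure silencing, outcomes vary among labs, and the risk is unquantified. Inspect your files for bursts and weak responses, then check directly in the unused mice.

Start acquisition before any illumination, collecting spontaneous and sound-evoked activity. Increase brief pulses from dim in silence, and lock the power at the first clear rise in firing. Aim for 100 × (on − off)/off of 25–100%.

Rerun the interleaved sweeps. Subtract each condition's 200 ms presound baseline, clip negatives to zero, and calculate |U − D|/(U + D) from upward and downward responses.

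Fit only sessions whose light-off rates, burstiness, and responses match the original after calibration and at the end. Model the suppression as partial, since even a clean null would not force the weight to zero.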